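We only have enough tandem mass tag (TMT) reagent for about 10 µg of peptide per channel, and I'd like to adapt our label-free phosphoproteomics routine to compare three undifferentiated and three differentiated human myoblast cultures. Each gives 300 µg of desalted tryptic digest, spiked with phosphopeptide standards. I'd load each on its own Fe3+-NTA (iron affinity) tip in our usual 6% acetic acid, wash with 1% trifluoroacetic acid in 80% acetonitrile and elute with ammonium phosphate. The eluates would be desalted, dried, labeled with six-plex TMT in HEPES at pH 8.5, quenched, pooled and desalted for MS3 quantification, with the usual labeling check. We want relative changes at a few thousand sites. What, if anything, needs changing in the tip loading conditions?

Let's start with what comes off the tip, since that is all the reagent has to label. If phosphopeptides make up about 1% of the digest, 300 µg gives roughly 3 µg. Even with an equal mass of unmodified peptides tagging along, we'd expect to stay under 10 µg, so enriching first makes sense.

Could acetic acid let through much more than that? At 6%, the pH is around 2.4, where most carboxyl groups are protonated while phosphates still carry a charge. Some acidic peptides will bind anyway, but the trifluoroacetic acid wash is considerably more acidic and should strip many of them, while the acetonitrile removes hydrophobic binders. And what reaches the tip is unlabeled digest, as in your existing routine, so the tags can't alter binding.

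Now, would the tips treat the two kinds of culture alike? Differentiated cells make a lot of muscle proteins, some with very acidic stretches, and those peptides could compete for iron during loading. A later wash wouldn't restore phosphopeptides that had already flowed through, and with separate tips, any recovery difference goes straight into the ratios. But the inputs are equal and desalted, and the low pH works against that competition. Your standards also go in before enrichment, so a general loss from the differentiated samples, or one poor tip, should show in their reporter ratios. I see no reason to change the solvent in anticipation of that.

What about carryover into the labeling? Ammonium could consume reagent, and residual acid could pull the pH down. But you desalt and dry the eluates before adding HEPES, which deals with both, and your labeling check would reveal a shortfall, including one from unexpectedly high peptide yield.

That leaves depth. The pool should hold something like 10–20 µg of enriched material, which makes a few thousand sites a reasonable expectation, though the count will depend on your instrument time.

So I wouldn't change the loading conditions. Keep the 6% acetic acid and run it as planned.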